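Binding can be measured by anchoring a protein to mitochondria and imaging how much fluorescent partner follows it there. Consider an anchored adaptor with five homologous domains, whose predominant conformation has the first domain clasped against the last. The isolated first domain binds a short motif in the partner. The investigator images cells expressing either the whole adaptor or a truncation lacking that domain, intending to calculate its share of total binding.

The deleted domain forms half of the clasp. Its removal may expose sites on the other four, so the truncation can recruit more partner than the intact, masked adaptor. Subtraction would then assign a genuine site a negative share.

Measure mitochondrial partner enrichment per unit of anchored adaptor, against an anchor-only control, and read the difference as binding exposed minus binding removed. Because hidden sites are only a possibility, anchor each domain separately and repeat with a motif-mutant partner. Motif-dependent recruitment by other domains supports additional sites without discrediting the first.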